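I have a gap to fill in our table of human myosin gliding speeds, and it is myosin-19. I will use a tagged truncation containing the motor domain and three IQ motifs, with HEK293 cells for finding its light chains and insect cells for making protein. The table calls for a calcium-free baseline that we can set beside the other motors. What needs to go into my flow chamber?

Ordinarily I would wash an EGTA pulldown hard and add back whatever was enriched, but that would put a falsely slow motor in our table. This construct enriches RLC12B under those conditions and fails to enrich calmodulin, although it needs calmodulin to reach full speed in EGTA.

I will therefore split the pulldown between 1 mM EGTA and 1 mm-independent matched samples in 1 mM calcium, give each an IQ-deleted control, and count hits from either side. The calcium side brings out both chains.

I can coexpress both with the heavy chain and include calmodulin during purification, but the chamber matters most. Calmodulin added there roughly triples the speed. RLC12B alone evens out the movement while barely accelerating it, so a tidy movie won't tell me that the motor is fully active.

Adding both for insurance would cost me nearly a third of the speed at 1 µM RLC12B, possibly through competition for calmodulin's sites. Calcium also slows this motor, so it stays in the pulldown. My baseline will come from EGTA buffer with 4 µM calmodulin and no supplementary RLC12B.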